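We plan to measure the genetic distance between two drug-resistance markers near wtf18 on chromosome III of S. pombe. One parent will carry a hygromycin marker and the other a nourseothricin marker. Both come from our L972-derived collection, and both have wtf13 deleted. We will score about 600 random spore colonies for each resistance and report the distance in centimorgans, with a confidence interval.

Ratios in this region can be skewed when a cross involves wtf13. Some supposedly isogenic stocks carry wtf18-2, an antidote-only allele that protects the spores inheriting it from the wtf13 poison. If both parents of a drive cross have it, wtf13 transmission drops from nearly nine tenths to about half. That is why a drive test begins with sequencing the closest antidote-only paralogs in both parents and deleting wtf18-2 wherever it is found.

Here, neither parent has wtf13. Its poison is never made, and wtf18-2 does not drive by itself, so a spore's chance of surviving is the same whichever wtf18 allele it receives. We will therefore use ordinary two-point mapping, without sequencing paralogs.

1. We will mate the parents on sporulation medium, digest the remaining vegetative cells, and plate the spores on nonselective rich medium.

2. We will pick about 600 colonies without regard to size and replica-plate them onto each drug separately, with both parents as plate controls.

3. We will count colonies resistant to exactly one drug as parental. Colonies resistant to both drugs or to neither are recombinant.

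4. We will calculate the recombination fraction, r, as the number of recombinants divided by the total number scored, n.

5. We will calculate its standard error as the square root of r(1 − r)/n. The approximate 95% interval is r plus or minus 1.96 standard errors, and we will use an exact binomial interval if recombinants are few.

6. We will convert r and both interval limits to centimorgans with Haldane's formula, d = −50 ln(1 − 2r), which allows for multiple crossovers.

We will report the four class counts and the resulting distance, with no correction for drive.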